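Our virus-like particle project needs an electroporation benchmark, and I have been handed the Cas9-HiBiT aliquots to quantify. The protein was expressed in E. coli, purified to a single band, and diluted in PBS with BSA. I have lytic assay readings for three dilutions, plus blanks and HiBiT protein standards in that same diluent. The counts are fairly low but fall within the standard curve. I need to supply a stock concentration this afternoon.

Low counts would make me cautious if these were MMLV/VSV-G preparations. Such particles can produce lytic signal with no tag present, and a buffer blank misses it, so scarce cargo has to be judged against matched untagged particles.

These aliquots, though, are purified bacterial protein. They contain no particles, and the blank already has everything in the sample except the Cas9-HiBiT itself. Ordinary blank subtraction is right, and making untagged particles would tell me nothing about these tubes.

I will subtract the mean diluent reading from samples and standards, then fit the linear portion of the curve. For each dilution that lies within that portion and clearly above the scatter of the blanks, I will interpolate the concentration and multiply by the dilution factor. If the back-calculated values agree, I will average them and report the stock concentration with its spread. If they disagree, I will prepare fresh dilutions and check my pipetting. The plate I already have should be enough to deliver the number today.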